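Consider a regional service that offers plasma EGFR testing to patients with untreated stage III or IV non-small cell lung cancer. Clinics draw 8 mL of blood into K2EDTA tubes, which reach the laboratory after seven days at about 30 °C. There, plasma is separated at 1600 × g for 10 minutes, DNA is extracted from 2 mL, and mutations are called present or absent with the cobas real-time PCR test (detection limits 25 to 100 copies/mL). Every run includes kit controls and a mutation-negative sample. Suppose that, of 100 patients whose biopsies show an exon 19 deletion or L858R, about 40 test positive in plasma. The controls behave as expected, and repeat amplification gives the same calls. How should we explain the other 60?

Let's start with what the assay expects: plasma separated from EDTA blood within hours, containing little background DNA. EDTA does not stabilise white cells, and a week at 30 °C will break many open.

We have roughly 30 micrograms of white-cell DNA per mL of blood, against perhaps 10 nanograms per mL of fresh plasma. Releasing just 1% raises the background thirtyfold or more, so a 2% mutant fraction falls below 0.1%, where detection becomes unreliable. Residual nuclease activity may also remove tumour fragments. Spinning cannot clear dissolved DNA, the controls never made the journey, and repeat amplification only retests the same compromised extract.

Could low shedding explain it instead? With properly handled plasma, we would expect roughly 60 to 80 positives, depending on stage mix. Reaching 40 through biology alone would take a group dominated by stage III or low-burden disease.

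So we should treat the 60 as plasma false negatives, with perhaps 20 to 40 reflecting low shedding and the remainder probably lost through transport. Paired fresh and delayed samples would establish the split. We should separate plasma within about four hours and ship it frozen, or use stabilising tubes within their time and temperature limits. The biopsy results should guide treatment.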